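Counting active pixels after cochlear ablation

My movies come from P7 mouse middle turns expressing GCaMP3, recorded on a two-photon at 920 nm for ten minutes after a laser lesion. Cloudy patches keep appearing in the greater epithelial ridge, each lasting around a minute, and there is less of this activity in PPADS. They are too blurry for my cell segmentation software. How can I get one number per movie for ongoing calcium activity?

Patches like these can arise in two ways. ATP raises calcium and lights up GCaMP, but it also shrinks supporting cells, which is thought to change the tissue's optics. Even indicator-free epithelium can show minute-long brightening that PPADS suppresses, and a pixel count will include both sources.

Your number therefore needs a reference from GCaMP-negative P7 littermates. Lesion their middle turns with identical depth, power, gain and lesion size. Record several, because many movies will show nothing. There is no established correction factor to borrow.

For both groups, count pixels above a fixed threshold suited to your baseline noise. Subtract the preceding 30-second running mean from that trace and integrate the positive deflections. Leave out the deflection just after ablation, and assess it with regional traces. Compare regional ΔF as well, since resting brightness differs between genotypes.

Then check the patches against GFP staining. Call them calcium only where they follow expressing cells and clearly surpass the reference animals. Until then, label your number as PPADS-sensitive fluorescence activity.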